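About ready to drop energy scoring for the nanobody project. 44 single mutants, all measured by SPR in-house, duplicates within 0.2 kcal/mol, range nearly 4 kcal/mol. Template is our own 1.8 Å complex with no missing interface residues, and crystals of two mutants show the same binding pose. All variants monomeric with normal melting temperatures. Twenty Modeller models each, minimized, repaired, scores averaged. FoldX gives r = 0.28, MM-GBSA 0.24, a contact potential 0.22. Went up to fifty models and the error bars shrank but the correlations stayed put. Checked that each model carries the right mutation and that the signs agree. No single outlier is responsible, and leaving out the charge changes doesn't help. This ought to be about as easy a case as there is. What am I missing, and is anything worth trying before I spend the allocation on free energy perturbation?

You haven't varied the model builder. All three scores share your Modeller models, so you are testing builder and score together. Even with an excellent template, minimization and side-chain repair barely move the backbone, and averaging cannot remove errors that every model shares.

Three cheap things are worth trying:

- First, rebuild wild type and all 44 mutants with Rosetta, about twenty models each, keeping the template, minimization and repair identical. Average and compare all three scores again. The gain can be substantial but isn't guaranteed, since these scores still handle water and entropy poorly.
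- Mutate the crystal structure directly, since models can drift from the 1.8 Å coordinates. Run FoldX RepairPDB once, then BuildModel with five runs and AnalyseComplex, subtracting the matched wild types.
- Compare against a simple baseline, such as buried area of the mutated residue. If the scores can't beat it with any builder, drop them.

With 44 points, your r is uncertain by roughly 0.3, so compare builder and score pairs by bootstrapping over mutants, and confirm the winner on held-out variants.

If none works, pilot FEP on eight to ten charge-conserving mutants spanning your range, avoiding prolines and keeping the crystallographic interface waters. Run bound and free legs in triplicate, and set the pass mark beforehand, say an error near 1 kcal/mol and clearly better ranking than FoldX on those same mutants. Commit the rest of the allocation only if it passes.

If it fails, or you only need a few dozen more variants, make them and use your SPR. For hundreds, a yeast display mutational scan is the better investment.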